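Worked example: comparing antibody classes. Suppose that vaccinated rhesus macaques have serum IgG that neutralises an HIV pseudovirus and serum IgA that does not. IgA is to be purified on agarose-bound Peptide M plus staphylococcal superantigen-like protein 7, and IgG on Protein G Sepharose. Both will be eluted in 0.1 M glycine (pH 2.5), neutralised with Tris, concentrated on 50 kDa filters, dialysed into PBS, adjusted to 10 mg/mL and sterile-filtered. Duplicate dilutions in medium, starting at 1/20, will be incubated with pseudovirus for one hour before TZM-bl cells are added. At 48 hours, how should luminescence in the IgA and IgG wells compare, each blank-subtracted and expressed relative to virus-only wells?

Neutralisation blocks entry and so reduces the cells' luciferase output. Could something from purification do the same? Glycine and Tris are removed by dialysis, the acid has been neutralised, and any remainder is diluted at least twentyfold. Covalently coupled ligands leach only in traces, and these bind antibodies rather than viral entry machinery, so appreciable inhibition is implausible. Each well should therefore reflect its antibody, starting at about 0.5 mg/mL.

The IgA wells should remain near 100% of virus-only luminescence throughout the series, while the IgG wells should be clearly lower at the highest concentrations and rise towards 100% with dilution.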